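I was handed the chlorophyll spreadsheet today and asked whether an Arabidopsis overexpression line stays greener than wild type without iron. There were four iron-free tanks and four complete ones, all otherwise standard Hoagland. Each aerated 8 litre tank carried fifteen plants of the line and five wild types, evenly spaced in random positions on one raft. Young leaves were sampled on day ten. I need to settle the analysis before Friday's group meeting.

A rushed answer could credit the transgene with greenness that really came from plant numbers. That would be a risk if fifteen plants had occupied one tank and five another. Roots short of iron import extra manganese and zinc, which seem to intensify yellowing, and a more populous tank leaves less of each per plant.

But both genotypes sat on the same raft and drew on the same mixed solution. Every tank held twenty plants in 8 litres, which works out at 400 ml apiece, with the normal amounts of both metals. Neither genotype was more crowded or given a poorer medium. The unequal numbers just mean that my wild-type averages will be somewhat less precise.

I can use the ordinary analysis, then. I will average each genotype within each tank and take line minus wild type. Next I will compare the four differences without iron against the four with iron, using a two-sample t interval. If the line's advantage grows without iron, I will report that it retains chlorophyll better under these conditions. I see no reason to request new plants.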